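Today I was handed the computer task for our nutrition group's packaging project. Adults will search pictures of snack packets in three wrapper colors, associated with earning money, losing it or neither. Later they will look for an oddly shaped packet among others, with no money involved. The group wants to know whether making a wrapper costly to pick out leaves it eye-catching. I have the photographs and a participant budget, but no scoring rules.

My first thought is to charge 10¢ for finding the bad wrapper and 20¢ for missing it. But the incentive to attend is the expected payoff when correct minus the expected payoff when missed, which comes to +10¢. I would be paying people to notice it.

I need that difference to be negative. So every error and timeout gets zero, whatever the wrapper. A correct loss response gets −10¢ four times in five and +10¢ otherwise, averaging −6¢. Gain gets the opposite odds, and neutral gets nothing. I'll counterbalance colors and start with a $10 balance, 600 trials and an 800 ms deadline.

Won't people just stop? That would be optimal, yet they largely carry on when told only that they can win or lose money. Photographs may be harder than plain colored shapes, so I'll pilot the deadline and plot accuracy and timeouts by color and block.

Even slightly lower accuracy means fewer selections of the loss wrapper, which could weaken capture by itself. I'll tally correct responses and always present the color that is behind, settling ties randomly. I should allow about a fifth more loss trials than gain trials, with net winnings near zero.

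The shape test needs gain, loss, neutral and no-trained-color distractor conditions. Neutral is my baseline, because any former target can distract. I'll confirm gain capture, compare gain directly with loss, and compute a Bayes factor for loss against neutral. With effects this small, 45 people would be marginal.

Last, I'll ask why they won or lost, code any mention of color as aware, and test awareness by distractor condition. Looking for the wrapper in order to skip it should produce loss capture, particularly in aware people. Finding neither capture nor an interaction would weaken that account without eliminating it. Nor could a null tell us whether the wrapper is suppressed.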